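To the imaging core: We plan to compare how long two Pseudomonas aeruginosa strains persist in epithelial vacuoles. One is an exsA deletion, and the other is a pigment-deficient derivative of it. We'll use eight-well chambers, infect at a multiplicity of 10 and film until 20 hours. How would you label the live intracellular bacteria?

We would normally induce GFP with arabinose after killing the outside bacteria. Because that intervenes in living cells, we first ask whether it could disturb the process being followed. Fluorescent probes for an endosomal lipid, for example, tie up that lipid and scatter the cell's recycling compartment.

Arabinose induction can reduce type III secretion and cytoplasmic spread, making wild type resemble a secretion-null mutant. But that requires a working secretion system. Both your strains lack its activator, ExsA, so neither has any secretion to lose.

Use the same arabinose-inducible GFP plasmid in both. At 3 hours, change to medium containing 200 µg/mL amikacin and propidium iodide. At 3.5 hours, bring all wells to 1% L-arabinose. Image hourly from 4 hours, scoring only invaded cells that exclude propidium iodide.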